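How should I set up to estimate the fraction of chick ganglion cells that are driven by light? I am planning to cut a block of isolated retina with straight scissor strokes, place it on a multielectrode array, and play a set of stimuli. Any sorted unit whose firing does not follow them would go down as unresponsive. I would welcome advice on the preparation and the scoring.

Each unit's light response comes through the retinal circuit around it, so your fraction measures the state of the tissue as well as the cells. In isolated chick retina, dissectors find that corners tend to start spreading depression. This wave can suppress responses over a small piece in a minute or two, and your scoring would count the affected cells as unresponsive. Straight scissor cuts leave four such corners.

Shape the final piece to 2–3 mm across with a curved outline all round, and cut out folds as a precaution even if that costs you some area. Because even minor injury can trigger a wave, lift it with a spoon and use forceps only to guide it. Once it is in the chamber, trim off any spot they have damaged. Expect hours of responses from a good preparation, although it is not established that the rounding itself is responsible.

Keep an eye out for a milky front moving over the tissue, and repeat a test flash through the session. Calculate your fraction only from periods when those flash responses hold steady.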